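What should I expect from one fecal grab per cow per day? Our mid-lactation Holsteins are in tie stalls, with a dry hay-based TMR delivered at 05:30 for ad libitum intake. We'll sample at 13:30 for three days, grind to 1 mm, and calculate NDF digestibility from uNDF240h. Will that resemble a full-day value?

**Best answer:** It should be reasonably close. Always measuring at the same hour does invite a question, since a daily rhythm can put every reading on the same side of the mean. Fecal uNDF240h has a rhythm, probably from uneven digesta flow. On rations like yours, calculated digestibility tends to run low 0–4 hours after feeding and crest near 12 hours.

For that to bias you, though, your hour has to fall in a high or low stretch. Yours is eight hours after delivery, when samples tend to resemble a round-the-clock composite, and your cows, housing and ration match the conditions where that applies. Keep the 13:30 collection, average each cow's three days, and report the estimate without adjustment.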